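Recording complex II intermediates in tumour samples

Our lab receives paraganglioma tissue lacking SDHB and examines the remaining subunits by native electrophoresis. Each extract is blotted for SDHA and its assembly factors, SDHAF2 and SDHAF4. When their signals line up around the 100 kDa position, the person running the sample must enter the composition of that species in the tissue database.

1. Run dilutions of each pure component, because disordered SDHAF4 can reach this position by oligomerizing alone.
2. Include chilled, verified candidate complexes, because SDHAF4 can make them migrate far above their summed masses.
3. Match detergent and lipid for membrane candidates, because both shift bands.
4. Compare complete lanes, because larger species are easily missed. Where SDHAF4-containing complexes sit around 150 kDa, enter "probably SDHA–SDHAF2, with separate SDHAF4 oligomers inferred."
5. Recheck standards on your gel, because other laboratories' results vary.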